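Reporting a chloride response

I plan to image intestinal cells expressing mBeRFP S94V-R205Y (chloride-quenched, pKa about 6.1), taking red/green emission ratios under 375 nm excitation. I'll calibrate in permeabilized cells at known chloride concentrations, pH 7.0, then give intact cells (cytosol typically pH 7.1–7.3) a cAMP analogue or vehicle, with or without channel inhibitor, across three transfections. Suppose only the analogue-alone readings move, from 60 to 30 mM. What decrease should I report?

The indicator's emission depends on the chromophore's protonation state, and chloride binding in fluorescent proteins is often coupled to protonation. A calibration therefore transfers reliably only if pH matches or has little effect.

A pKa of 6.1 sounds safely distant, and the deprotonated fraction only rises from roughly 89% at pH 7.0 to 91–94% at pH 7.1–7.3. But the protonated fraction falls from about 11% to 9–6%. If that form binds chloride or supplies much of the green emission, the change matters. With fully coupled binding, apparent affinity would weaken roughly 1.2- to 1.9-fold, so your calibration would underestimate both concentrations and their difference by a similar factor. Subtracting the readings would not cancel this error.

Vehicle and inhibitor controls support a channel-dependent response, but they cannot fix its scale. Also, cAMP-activated channels such as CFTR pass bicarbonate, so the inhibitor could block a pH change along with chloride efflux. Bicarbonate loss would tend to acidify the cells and hide part of the chloride fall, so the direction of your result is more secure than its size.

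For now, report the ratio change and an inhibitor-sensitive apparent decrease of 30 mM, explicitly based on calibration at pH 7.0. The true decrease could be appreciably larger. To give an absolute figure, measure cytosolic pH before and after stimulation in parallel cells, and convert each ratio using a calibration at the matching pH.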